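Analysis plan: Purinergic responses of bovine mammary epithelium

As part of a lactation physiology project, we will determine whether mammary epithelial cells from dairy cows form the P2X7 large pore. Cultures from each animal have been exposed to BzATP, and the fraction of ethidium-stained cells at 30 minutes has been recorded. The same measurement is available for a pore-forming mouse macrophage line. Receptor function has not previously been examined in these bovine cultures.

Classification will require a second, larger dye. Cells lacking a detectable large pore can still match the reference in ethidium-positive fraction, so the existing counts are insufficient. We will image ethidium and TO-PRO-3 uptake in parallel wells of both cell types every few seconds for 30 minutes, under vehicle, agonist, and agonist plus an antagonist effective in that species. Positive fractions and onset times will be compared. Antagonist-sensitive uptake of both dyes will count as support for the pore. Cultures admitting ethidium alone, when the reference admits both, will be classed as ethidium-permeable with no large pore detected in this assay.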